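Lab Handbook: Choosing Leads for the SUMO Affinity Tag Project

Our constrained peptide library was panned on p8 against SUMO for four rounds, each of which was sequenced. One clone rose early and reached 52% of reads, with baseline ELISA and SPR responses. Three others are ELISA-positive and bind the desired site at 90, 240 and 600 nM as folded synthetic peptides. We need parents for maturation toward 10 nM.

Most people would start with the best confirmed binders, and that is correct here. A dominant, assay-negative clone merits rescue when every hit binds at tens of micromolar or worse, because avidity may have enriched an undetectable binder with more room to improve. This project already has suitable nanomolar leads, so proceed normally.

1. Choose the 90 and 240 nM peptides, with the third in reserve. They bind the right site and are within reasonable reach of the goal.

2. Store the abundant clone without further testing. It may grow quickly or bind faintly, but neither answer would change the choice.

3. Move the parents to monovalent p3 and check for ELISA signals above twice background. This establishes that they remain detectable without avidity.

4. Softly randomize their binding loops with 70:10:10:10 nucleotide mixtures, and select on p3. About half the residues change, which explores alternatives while retaining many existing contacts.

5. Synthesize and fold several descendants, then rank them by SPR. Clones with matching ELISA signals can differ widely in Kd.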